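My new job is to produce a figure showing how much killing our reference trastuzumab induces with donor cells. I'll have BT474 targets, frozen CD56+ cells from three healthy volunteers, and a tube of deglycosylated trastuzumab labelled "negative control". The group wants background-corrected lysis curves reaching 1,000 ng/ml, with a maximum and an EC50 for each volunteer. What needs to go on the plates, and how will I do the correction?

The choice of zero matters most. The label invites me to subtract whatever that tube gives, but deglycosylated trastuzumab can trigger killing with just these effectors and targets. At my top dose, it can give something like 40% of the parent's maximal lysis, with natural killing included in both. Subtracting such a signal would erase part of the activity I'm meant to measure. That knowledge rests on one preparation, so I have to find out how ours behaves.

First, I'll reserve wells for each volunteer's effectors plus targets, with no antibody. Those are my zero. I'll also plate antibody-treated targets alone, to see whether any lysis occurs without effectors.

Next come the cells. I'll thaw the isolated CD56+ cells a day early, rest them for 18 hours, and add five per target for three hours.

Both antibodies get a full series with every volunteer. I'll use duplicates at tenfold intervals from 0.0001 to 1,000 ng/ml, which is practical even if it isn't known to be the best design.

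For the correction, I'll take each well's lysis minus that volunteer's mean no-antibody lysis. I'll fit the parent for its maximum and EC50, and plot the deglycosylated material as its own curve. If that curve is still climbing at the end, I'll quote top-dose lysis, because I couldn't trust its EC50.

Then I'll judge the tube. Effector-dependent lysis above baseline and beyond replicate scatter means I report it as active and validate something else, probably F(ab')2 fragments. I won't claim a cause. Many weak Fc-receptor contacts might add up, or some glycosylated antibody might remain. A few hundredths of a percent could conceivably suffice, so a less sensitive purity test wouldn't exclude that.

I'll label it a negative control only over doses where it matches the no-antibody wells in all three volunteers while the parent kills.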